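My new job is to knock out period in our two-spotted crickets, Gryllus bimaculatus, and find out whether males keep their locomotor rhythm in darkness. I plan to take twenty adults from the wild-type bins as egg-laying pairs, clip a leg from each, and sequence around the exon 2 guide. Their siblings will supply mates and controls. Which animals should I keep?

Most people would keep whatever sequences cleanly. But one colony already carries a period null deletion: homozygotes look like failed PCRs, and heterozygotes should read as wild type. I need two intact copies in every breeder and control.

Unless two target alleles in an uninjected animal or fully verified parents settle that, I'll run replicate exon 2 qPCR against a single-copy autosomal gene, calibrating with an uninjected cricket showing two exon 2 alleles. Its accuracy here is unproven, so I'll validate it first. I'll confirm ratios near 0.5 or zero at exon 3, and keep animals near 1.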